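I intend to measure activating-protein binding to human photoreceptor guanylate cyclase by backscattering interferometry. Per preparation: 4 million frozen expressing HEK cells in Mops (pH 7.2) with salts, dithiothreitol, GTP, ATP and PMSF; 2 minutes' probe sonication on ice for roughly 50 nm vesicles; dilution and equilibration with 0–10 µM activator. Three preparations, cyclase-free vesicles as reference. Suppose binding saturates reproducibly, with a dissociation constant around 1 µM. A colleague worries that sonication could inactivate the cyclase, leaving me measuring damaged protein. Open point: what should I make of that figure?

Sonication could damage some cyclase, chiefly through heating. Roughly, a few watts for two minutes delivers a few hundred joules, enough to overheat a milliliter without cooling, so effective ice contact and pulsing matter. Fragmentation itself is less threatening, since a 50 nm vesicle has about 8,000 nm² of surface and a cyclase dimer occupies only tens of square nanometers.

What matters is how damage would affect the curve. Unfolded or inward-facing cyclase would generally not bind, lowering the amplitude without moving the midpoint. Even losing half the sites would leave the dissociation constant unchanged. A misleading value would require most of the signal to come from altered protein that still binds saturably, with a different affinity, in all three preparations. That is possible but unlikely, and a micromolar value is in the range at which these activators normally stimulate the enzyme.

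Depletion of activator is also unlikely. Four million cells contain roughly 1 mg of protein. At 1% cyclase, that gives about 80 pmol, or 80 nM in a milliliter before dilution and a few nanomolar afterward, far below 1 µM.

The figure is therefore reasonably reported as an apparent dissociation constant of about 1 µM for accessible cyclase in these vesicles, with free calcium, magnesium and temperature stated. Comparing activator-stimulated cGMP production before and after sonication would answer the colleague directly, but nothing described gives grounds to discount the result.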